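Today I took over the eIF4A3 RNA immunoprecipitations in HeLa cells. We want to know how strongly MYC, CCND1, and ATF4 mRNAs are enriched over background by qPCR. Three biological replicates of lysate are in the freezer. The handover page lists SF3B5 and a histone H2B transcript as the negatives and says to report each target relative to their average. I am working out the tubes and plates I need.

Both proposed negatives are intronless, which does not guarantee that they are free of eIF4A3. That class crosslinks above control to both eIF4A3 and Casc3. Whatever factor my references are enriched by, my targets would shrink by about the same factor.

Each lysate therefore gets three tubes: input, anti-eIF4A3, and the same amount of matched IgG. All five amplicons go on every sample, with no-RT wells. Percent input is 100 × f × 2^(Cq_input − Cq_IP), with f being input volume over lysate volume per immunoprecipitation. I will divide each amplicon's eIF4A3 value by its own IgG value, show both, and do statistics on the log ratios. Unquantifiable IgG signals get replaced by the quantification limit, making those enrichments lower bounds.

The evidence is not uniform. SF3B5 can look negative in qualitative native pull-downs, and it may be clean in mine. To find out, I will confirm an eIF4A3 knockdown and repeat with fresh inputs. Until a reference proves both IgG-like and insensitive to knockdown, I will treat it as a weakly bound comparison.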